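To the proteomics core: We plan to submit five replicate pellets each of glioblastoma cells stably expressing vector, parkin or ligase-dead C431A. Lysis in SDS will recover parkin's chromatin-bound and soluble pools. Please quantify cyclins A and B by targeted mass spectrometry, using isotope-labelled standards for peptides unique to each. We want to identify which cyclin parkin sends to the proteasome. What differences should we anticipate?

Thank you for the details. Confusing related cyclins is the common worry with this assay, and your unique peptides take care of it. We are less comfortable having a mechanism depend on one variant whose selectivity is assumed. When several functions draw on the same parts, damage seldom stays where it was aimed. Bacterial RNA switches offer an example: swapping paired bases to abolish one fold can, for unexplained reasons, also cripple the stop signal that the design was meant to preserve.

Parkin represses transcription as well as attaching ubiquitin, and our abundance measurements cannot distinguish more synthesis from less breakdown. If C431A disturbs both activities, both cyclins will return towards vector levels and look like proteasome-bound parkin substrates, however tight the replicates. We think that probable, since C431S impairs repression of their mRNAs, although C431A itself hasn't been tested.

Please replace the mutant group with catalytically intact parkin fused at its N terminus to a nuclear export signal. Before submitting, establish that its nuclear share has dropped, and adjust wild-type expression to the fusion's level. Reserve part of each harvest for RNA, because the separation holds only if the fusion stops repressing the transcripts. We would then anticipate cyclin A near vector levels and cyclin B still reduced, in which case send us a cyclin B half-life series to test degradation directly.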